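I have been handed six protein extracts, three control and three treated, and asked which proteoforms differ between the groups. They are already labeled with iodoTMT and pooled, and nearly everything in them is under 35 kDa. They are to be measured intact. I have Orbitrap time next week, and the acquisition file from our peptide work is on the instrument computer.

Can I reuse our stepped HCD at 30/40/50%? Those normalized energies sequence whole proteins but barely release their reporters. Perhaps a quarter of my cysteine-containing identifications would have every channel, and sensible ratios wouldn't warn me.

So each precursor needs two scans, 25% CID to name it and 80% HCD to measure it. I'll identify fewer proteoforms but should quantify about twice as many. Even then, I should promise only around 60% of those with cysteine. That figure has narrow support, so I'll count six-channel proteoforms in my first injection.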